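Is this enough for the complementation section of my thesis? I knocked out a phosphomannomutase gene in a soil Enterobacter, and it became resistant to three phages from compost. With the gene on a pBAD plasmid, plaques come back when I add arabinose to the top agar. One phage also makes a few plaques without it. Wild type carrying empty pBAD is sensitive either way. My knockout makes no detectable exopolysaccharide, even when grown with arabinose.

Not yet. You need the empty vector in the knockout, plated with arabinose. A sugar can itself restore infection in a mutant like yours, even where the known pathways offer no route. Your wild type is already sensitive, so it cannot show this. Your polysaccharide assay cannot exclude it either, because a phage may need less receptor than you can detect.

Spot dilutions of each phage on wild type, empty-vector knockout and complemented knockout, with and without arabinose. Divide each titer by the wild-type titer on that medium.

Look at the induced empty-vector knockout first. If it stays resistant, credit your gene. If it partly recovers, credit only the extra gain. If it matches the complemented strain, switch to the native promoter or a non-sugar inducer.

Your uninduced plaques may reflect promoter leakage, and they support complementation if the empty-vector knockout gives none.

Sugar rescue does not affect every mutant, and its reach is poorly known. For now, write that susceptibility returned with plasmid plus arabinose, and that an inducer effect has not been excluded.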